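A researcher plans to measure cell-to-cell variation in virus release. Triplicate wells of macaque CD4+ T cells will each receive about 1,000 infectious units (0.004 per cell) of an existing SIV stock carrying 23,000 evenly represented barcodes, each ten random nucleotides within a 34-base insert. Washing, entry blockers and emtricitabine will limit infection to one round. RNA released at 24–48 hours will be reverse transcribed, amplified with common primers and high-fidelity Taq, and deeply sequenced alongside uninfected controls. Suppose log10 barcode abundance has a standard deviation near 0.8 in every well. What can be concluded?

Let's first check whether one barcode means one cell. With 1,000 infections drawn from 23,000 barcodes, only about 2% of observed barcodes will represent multiple infections, and at 0.004 units per cell, coinfection is rare. A standard deviation of 0.8 logs is about sixfold, far beyond what those coincidences could create.

We are comparing barcodes with each other, so we are assuming that amplification efficiency cancels. Would it? The templates share primers and length and differ at only ten bases. To generate the whole spread over roughly 30 cycles, their amplification factors would need a persistent standard deviation of about 6% per cycle, which is implausible for such similar molecules. Even an independent twofold bias, or 0.3 logs, would leave a true spread of 0.74, because variances add. The stock's even representation also argues against large bias, if it was measured with the same PCR.

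We could also acquire a false low tail from leftover inoculum or sequencing errors, neither of which uninfected wells would reveal. Washing reduces the former, and both would announce themselves as excess rare barcodes. We should see around 1,000 per well after routine background and error filtering.

We can conclude that individual infected cells differ widely in the viral RNA they release at 24–48 hours. If the distribution is roughly log-normal, the central two-thirds span about 40-fold, and a minority supply most of the output. That variation includes differences in onset, rate and survival, and it measures released RNA rather than infectivity.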